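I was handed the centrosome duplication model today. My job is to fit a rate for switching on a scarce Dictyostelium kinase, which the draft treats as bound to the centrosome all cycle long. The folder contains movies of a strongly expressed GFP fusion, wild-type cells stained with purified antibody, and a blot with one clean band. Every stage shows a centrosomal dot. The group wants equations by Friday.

My rate depends on the kinase already being there. If it arrives just before mitosis, I would be fitting recruitment and calling it activation.

Does the folder exclude that? Surplus fusion could produce a constant dot. So could an antibody that also binds a permanent coiled-coil protein of the same size. Each can fail toward the same picture, so I cannot use one to vouch for the other. I have no proof of cross-reaction, though staining depleted cells would test it.

I need mNeonGreen knocked into the native gene with no extra promoter, confirmed by PCR, with growth, development and mitotic duration matching the parent. If we can barely see it, I will request two differently encoded copies of the tag. Raising expression would bring back my original problem.

We will film with red tubulin every 15 seconds and score arrival and departure against microtubule breakdown, anaphase and cytokinesis. Friday's equations will leave the residence window open. Even the movies will only give location, so activation needs its own measurement.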